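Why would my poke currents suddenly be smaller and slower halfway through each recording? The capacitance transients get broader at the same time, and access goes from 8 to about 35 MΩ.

Your access resistance is the cause, most likely because membrane is resealing across the pipette tip. In a 20 pF cell, going from 8 to 35 MΩ slows the clamp time constant from 0.16 to 0.7 ms, broadening the transients and blunting fast peaks. A 1 nA current also now costs 35 mV of driving force instead of 8, which shrinks the peak and stretches the apparent decay.

To find the trigger, hold a few cells for the usual duration without poking, and watch the test pulse and pipette tip.

- If access rises anyway and brief suction restores it, the membrane is resealing. Use 2 to 3 MΩ pipettes with a short taper, break in fully, and release the suction afterwards. Very slight positive pressure can help keep the tip open.
- If it rises only with poking, the probe is probably pushing the cell or its nucleus against the tip. Patch away from the nucleus, poke farther from the pipette, choose firmly attached cells, and stop increasing the depth once the cell shifts.
- If the tip creeps across or into the cell, you have drift. Secure the cable and tubing, check the holder's O-ring, and let the bath temperature settle. A pipette parked in the bath for ten minutes will reveal it.
- If suction doesn't help and nothing moves, suspect clogging. Filter fresh internal at 0.2 µm and keep it about 10 mOsm below the bath.

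For the next session, put a 5 mV test pulse before every poke, compensate 70 to 80%, and run your essential protocol first. Turn compensation down before clearing the tip, since a sudden drop in resistance can make the amplifier oscillate and kill the cell.

Keep sweeps with access below about 15 MΩ and within 20% of its starting value. Your early sweeps should be usable, but exclude the late ones, which could easily pass for rundown or a drug slowing inactivation.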